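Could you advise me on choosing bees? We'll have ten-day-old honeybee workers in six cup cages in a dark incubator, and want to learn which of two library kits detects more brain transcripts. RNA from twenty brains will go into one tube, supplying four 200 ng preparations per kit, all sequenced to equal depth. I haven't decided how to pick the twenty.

Individuals of one age aren't necessarily in one physiological condition, which causes trouble when the two sides of a comparison draw different mixtures of them. Caged workers become nurse-like or forager-like by day 8, and their brains differ enough to imitate a treatment effect. If each kit received its own bees, you would want them classified by cuticular hydrocarbons first.

But both of your kits draw from the same tube. Whether it holds RNA from two forager-like brains or twelve, each kit gets the same material, so the mixture can't create a difference between them.

Just take three or four healthy bees at random from each cage to make up your twenty. Check RNA integrity, mix the pool thoroughly, and compare the kits using the same detection threshold.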